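At a single break in a chromosome, the protein SIRT1 can keep turning up even after researchers have eliminated most of the cell's supply. Possibly one break needs so little that the leftovers suffice. Repair proceeds, and the protein looks unnecessary without ever having been absent.

Protein engineers have a similar difficulty. They can cover a protein's pairing surface with an attached tail, then mutate that tail to make a harmless control. The mutant may block just as well, probably because it is tethered beside its target. In each case, turning something down has been confused with turning it off.

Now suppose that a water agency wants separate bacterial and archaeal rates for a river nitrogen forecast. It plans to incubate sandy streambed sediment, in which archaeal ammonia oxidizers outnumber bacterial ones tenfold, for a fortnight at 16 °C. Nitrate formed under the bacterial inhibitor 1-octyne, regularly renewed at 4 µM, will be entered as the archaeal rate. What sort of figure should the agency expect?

That entry presumes that the treated bacteria contribute nothing. Like the depleted protein and the mutated tail, they may still be working, though no common mechanism is implied. Their output would raise the archaeal figure, and the abundance of archaea would make it believable, even though numerous cells can contribute little. The forecast would then rest on the wrong organisms.

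The agency should expect a ceiling, possibly far above the truth. Octyne performs well in cultures and soils, but limited, indirect evidence indicates that sediment bacteria can keep from a tenth to more than half of their activity despite renewal. Nobody has established why. For each sediment, the agency should run untreated, octyne and no-ammonium bottles, plus acetylene to stop both groups, and count each group's amoA marker gene before and after. If bacteria multiply under octyne while nitrate builds up, it should fit one model to all the treatments and estimate the surviving bacterial activity before entering either rate.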